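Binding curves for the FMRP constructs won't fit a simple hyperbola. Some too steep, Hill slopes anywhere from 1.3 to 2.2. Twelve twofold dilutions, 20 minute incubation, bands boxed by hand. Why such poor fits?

My best bet is that the RNA concentration is too close to the Kd. A hyperbola assumes that free protein equals added protein, and when the probe depletes it, curves steepen, most for the tightest binders. Repeat one steep titration with five to ten times less RNA. If the midpoint or slope falls, keep the probe at least tenfold below the Kd, or fit the quadratic binding equation. With RNA far above the Kd, even that gives only an upper limit.

Next most likely is that several proteins bind each RNA, which is plausible for FMRP, especially constructs containing the RGG region. Look for extra bands, a complex that creeps upward, or signal in the wells. A shorter probe, 100 to 150 mM salt and a little tRNA help suppress nonspecific loading, though competitor changes the apparent Kd.

Protein loss at the dilute end also steepens curves, and it compounds over serial dilutions. Use low-binding tubes with 0.1 mg/mL BSA and 0.01% NP-40 in the dilution buffer. Those same points equilibrate most slowly, so compare 20 minutes with two hours, and incubate longer if the midpoint moves.

Before running anything, requantify the gels you have. Tight hand-drawn boxes miss complex that dissociated into a smear. Use identical boxes across lanes, subtract background, count everything above free RNA as bound, and let the baseline and plateau float in the fit. With twofold steps, only three to five points define transitions this steep, so one bad lane can move the slope considerably. If replicates of one construct span 1.3 to 2.2, suspect measurement, and use 1.5-fold steps around the midpoint.

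If the steepness survives these checks in three independent titrations, report the half-saturation concentration and Hill coefficient. Confirm it in solution by fluorescence anisotropy, and establish the stoichiometry, before calling it cooperativity. If a construct with a disabled binding domain gives a slower band than its intact counterpart, it may be multimerizing, so size that complex by gel filtration at several protein concentrations before comparing their affinities.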